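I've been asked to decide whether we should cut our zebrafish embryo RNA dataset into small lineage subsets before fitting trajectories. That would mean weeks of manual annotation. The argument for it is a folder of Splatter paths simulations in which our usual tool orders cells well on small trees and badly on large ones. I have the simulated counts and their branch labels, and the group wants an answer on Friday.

Those weeks are justified only if the large simulations really look like their labels. Splatter never forces new segments away from old ones, so bigger trees collect false contacts, which trip some tools especially badly. I'll measure the share of nearest-neighbour links between segments lacking a common branchpoint, before and after embedding, to see whether contacts originate in the simulation. Then I'll rescore using only tree sizes with few contacts, and repeat on PROSSTT trees screened likewise. I'll recommend splitting our data if the tool still struggles on large, well-separated trees.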